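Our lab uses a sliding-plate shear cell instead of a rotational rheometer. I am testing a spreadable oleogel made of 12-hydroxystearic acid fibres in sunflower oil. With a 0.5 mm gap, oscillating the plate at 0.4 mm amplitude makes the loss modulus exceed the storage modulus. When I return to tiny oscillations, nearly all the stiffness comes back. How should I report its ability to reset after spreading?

Calling it fully recoverable could greatly overstate what survives spreading. Your strain is displacement divided by gap, only 80%. Fibre networks can flow there and reconnect, yet stay broken after several hundred percent.

Increase the amplitude from 0.5 to 3.5 mm in 0.5 mm steps, reaching 700%. Shear for 3 minutes and probe gently for 30 each time, calculating 100 × recovered G′ / original G′. Repeat both extremes on fresh samples, checking slip with rough plates. Report both, emphasising the severe result, although 700% is only a provisional ceiling.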